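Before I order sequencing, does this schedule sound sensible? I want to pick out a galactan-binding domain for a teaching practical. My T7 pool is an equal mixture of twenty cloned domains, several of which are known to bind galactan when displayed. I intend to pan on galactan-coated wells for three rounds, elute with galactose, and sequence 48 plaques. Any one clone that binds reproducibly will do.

Yes, go ahead with three rounds. Six or more become necessary when a binder starts extremely rare, around one in 10⁸, because glycan panning may enrich it only about 15-fold each time.

Each of your clones starts at 5%. Even a tenfold gain over nonbinders would take a lone binder from odds of 1:19 to 10:19, about a third of the pool, in a single round. Your 48 plaques should therefore be ample. Choose an insert that recurs, and confirm that its purified protein binds galactan before using it in class.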